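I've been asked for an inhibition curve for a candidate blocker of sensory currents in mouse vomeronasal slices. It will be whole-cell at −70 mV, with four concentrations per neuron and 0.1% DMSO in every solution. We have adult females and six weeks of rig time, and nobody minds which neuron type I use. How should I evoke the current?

Solvent effects are the obvious worry, but DMSO is the same throughout, so it won't pass for block.

What needs thought is that the foot of the curve consists of small slices taken off a starting signal. Whenever such a slice is no bigger than the baseline fluctuations, weak inhibition and no inhibition look alike.

If I reached for 1:100 urine, I'd find responders easily and get 2–4 pA from each. A 20% block would be around 0.6 pA, and I might call my low concentrations inactive. Holding at −100 mV would only bring the response to about 14 pA.

So I'll spend the rig time finding cells that respond to 10 nM 17β-estradiol 3,17-disulfate (E1050). Nobody knows why its currents are so much larger, but I can plan around 500 pA, giving about 100 pA for that same block. The evidence is thin, so I'll verify size and stability in our mice first. I'll screen apical neurons, expecting about one responder in eight at best and possibly fewer than one in a hundred. Each gets 5 s pulses, with block calculated as 1 − I(drug)/I(control) and recovery confirmed on washout.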